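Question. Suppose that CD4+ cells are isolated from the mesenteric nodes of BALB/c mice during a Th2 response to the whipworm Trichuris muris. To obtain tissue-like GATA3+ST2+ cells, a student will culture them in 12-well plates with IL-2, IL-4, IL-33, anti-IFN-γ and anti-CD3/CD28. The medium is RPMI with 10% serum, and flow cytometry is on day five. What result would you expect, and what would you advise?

Model answer. The protocol treats experienced cells as though they were beginners. Commitment to a lineage and adaptation to a tissue are separate steps, and conditions that drive one cannot be assumed to permit the other. A culture may therefore grow well while producing little of the desired cell type.

Here commitment takes place during infection, IL-33 is the cue for adaptation, and the activating antibodies deliver the initial stimulus again. Their effect cannot be deduced from first principles. However, with cells primed by Heligmosomoides polygyrus, anti-CD3/CD28 depresses both the share and the count of ST2+ cells, and IL-33 does little to rescue them. The cause has not been identified. For whipworm, I would tentatively predict many GATA3+ cells but few bearing ST2, which the student might misread as an inability to acquire the tissue phenotype.

I would advise a parallel culture without receptor stimulation, at 0.5 million cells/mL in uncoated wells with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. In the H. polygyrus system this needs no IL-4 or anti-IFN-γ, and TSLP raises yield only if IL-25 accompanies it, each at 25 ng/mL. The student should include an IL-2-only control and adopt whichever condition gives the most GATA3+ST2+FOXP3− cells on day five.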